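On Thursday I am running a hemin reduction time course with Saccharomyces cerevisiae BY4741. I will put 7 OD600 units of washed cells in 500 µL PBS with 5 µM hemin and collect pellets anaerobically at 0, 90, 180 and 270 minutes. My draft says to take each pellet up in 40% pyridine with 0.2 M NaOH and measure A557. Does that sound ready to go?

Change the pellet step first. That much pyridine on whole cells inflates A557 as the sample sits, probably by rupturing them. You can keep the NaOH, since readings remain fairly level with 10–20% pyridine.

Still inside the chamber, treat each pellet for 1–2 minutes with 600 µL of 10% pyridine in 0.2 M NaOH, then spin hard immediately. Draw off 500 µL, and only then make it 20% with 125 µL PBS and 375 µL of your original reagent. The supporting evidence is slim, so confirm that successive scans overlap.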